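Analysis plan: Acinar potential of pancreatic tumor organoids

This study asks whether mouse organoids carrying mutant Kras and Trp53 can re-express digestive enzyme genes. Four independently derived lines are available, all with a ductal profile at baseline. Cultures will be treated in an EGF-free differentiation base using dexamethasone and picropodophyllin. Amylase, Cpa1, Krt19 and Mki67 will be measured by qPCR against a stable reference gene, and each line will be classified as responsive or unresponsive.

Lines will be classified after four days of treatment followed by four days of withdrawal. Both compounds induce redifferentiation early and oppose maturation afterward, so dosing until harvest could make a capable line appear unresponsive.

The primary arm will receive dexamethasone (10 µM) and picropodophyllin (0.2 µM) on days 0 and 2, with complete replacement by base lacking both on days 4 and 6. Comparator arms will receive base only or both compounds at every feed. Sampling will occur on days 0, 4 and 8.

The primary outcomes will be day 8 Amylase and Cpa1 relative to base only. With ΔCt defined as target minus reference Ct, the fold gain from withdrawal will be 2^(ΔCt of continuous arm − ΔCt of primary arm). It will be estimated per line, since its consistency is not established. Krt19 and Mki67 will be descriptive only, because they can decline without enzyme recovery.

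Organoids of this genotype recover only transiently. Day 4 values and an additional day 12 sample will therefore be reported, and a response will not be interpreted as stable reversion.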